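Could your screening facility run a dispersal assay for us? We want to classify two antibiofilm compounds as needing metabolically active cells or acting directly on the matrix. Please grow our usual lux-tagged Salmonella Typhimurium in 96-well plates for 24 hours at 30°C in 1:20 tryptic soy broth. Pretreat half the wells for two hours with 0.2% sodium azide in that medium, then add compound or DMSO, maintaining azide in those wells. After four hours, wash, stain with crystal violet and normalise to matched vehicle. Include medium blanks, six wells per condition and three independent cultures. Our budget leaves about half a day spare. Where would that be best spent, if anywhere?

Crystal violet registers how much stainable material, cells and matrix together, survives washing. To turn that into a mechanism, loss of stain must reflect dispersal, azide must leave a biofilm to disperse, and the cells under azide must actually be inactive. Only then does dispersal in those wells point towards direct action on the matrix.

The design covers much of this. Blanks account for background staining, matched vehicles reveal any biomass lost to azide alone, and six wells across three cultures should cope with uneven washing. More replication would add little. Nothing, however, shows that azide shuts these cells down. It inhibits respiration, but Salmonella has a relatively azide-tolerant terminal oxidase and can ferment, and fresh dilute broth supplies a little glucose. A concentration that stops growth might leave enough energy for an active dispersal response. A compound that needs metabolism would then work in both arms and be classified as acting on the matrix, with every control looking normal.

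Your lux tag offers a cheap way to examine this, because light production needs ATP and reducing power. It is an imperfect proxy, so darkness would support energy depletion without proving that all metabolism had stopped. Substantial remaining light would be a clear warning, though. Timing matters too, since suppression must be established when the compounds arrive and last for the following four hours.

Spend the half day reading luminescence from spare 24-hour biofilms with and without azide, against medium blanks, at the end of the two-hour pretreatment and through the next four hours. If the signal falls to near background and stays there, run the assay as written and treat azide-resistant dispersal as evidence favouring direct action. If it persists or recovers, hold off classifying the compounds and strengthen the block, for example by adding a glycolysis inhibitor, until the signal stays down.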